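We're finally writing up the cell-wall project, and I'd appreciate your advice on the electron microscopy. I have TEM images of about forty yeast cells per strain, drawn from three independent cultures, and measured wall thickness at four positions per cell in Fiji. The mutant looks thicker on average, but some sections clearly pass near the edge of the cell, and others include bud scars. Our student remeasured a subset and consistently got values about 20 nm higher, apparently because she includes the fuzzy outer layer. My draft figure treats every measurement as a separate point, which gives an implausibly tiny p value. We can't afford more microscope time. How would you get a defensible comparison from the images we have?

Remeasure the existing images blind under one written rule, then compare strains using the three cultures as your replicates.

- Define the boundaries. Measure the compact wall from the outside of the plasma membrane to the base of the fuzzy layer. Record that layer separately, since it is probably mannoprotein and is sensitive to preparation.
- Exclude glancing sections, which exaggerate thickness. Require a crisp membrane and wall edge, avoid bud scars and necks, and report exclusions per strain.
- Code the filenames, check each image's calibration, and measure perpendicular to the wall at four evenly spaced positions from a random start.
- Have one person measure everything and the other repeat about 20 cells. Report your agreement, which will also show whether the 20 nm offset has gone.

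Average within cells, then within cultures, and run a t test on the culture means, paired if the strains were grown and processed in matched batches. Plot cells as faint points with culture means on top, and report the difference in nanometres with its 95% confidence interval.

As a check, repeat the comparison using only each strain's largest profiles, which are likelier to be central sections. If the interval includes zero, report the estimate and how consistently the cultures agree, and let your other cell-wall evidence carry the claim.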